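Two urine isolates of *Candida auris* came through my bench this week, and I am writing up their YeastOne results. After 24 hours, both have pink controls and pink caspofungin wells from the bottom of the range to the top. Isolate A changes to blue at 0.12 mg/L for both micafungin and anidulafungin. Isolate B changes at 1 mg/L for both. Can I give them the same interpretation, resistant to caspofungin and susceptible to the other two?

No, because those matching rows may conceal quite different isolates. Pink means that cells are metabolizing. An *FKS1* mutant growing in caspofungin does that, but so can a wild type whose growth has been sharply reduced.

Use a magnifying mirror to see how much yeast has actually grown in each caspofungin well. Working upward from the lowest concentration, stop at the first with approximately 50% less growth than the drug-free well. Write that down as the MIC, marked "read by growth." Call it off-scale only if you reach the end without such a drop.

Then consult micafungin and anidulafungin, retaining their color endpoints because growth reading makes false susceptibility more likely. Isolate A looks wild type. Isolate B exceeds 0.25 mg/L and needs *FKS1* sequencing or confirmatory testing, whatever its caspofungin result. Being under the tentative CDC breakpoint of 4 mg/L does not clear it, since many mutants fall there.

Neither adjustment has been tested against patient outcomes, and growth reading departs from the kit instructions. Validate locally with known genotypes and reference microdilution.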